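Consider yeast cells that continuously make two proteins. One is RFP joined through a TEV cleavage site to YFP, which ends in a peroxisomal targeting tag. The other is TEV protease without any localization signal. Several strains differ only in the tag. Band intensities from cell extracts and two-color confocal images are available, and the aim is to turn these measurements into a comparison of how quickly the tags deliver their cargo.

Each RFP molecule's final position records which of two events happened first. If cleavage wins, RFP loses its connection to the tag and remains cytosolic. If import wins, RFP stays peroxisomal whether or not it is cut later.

For competing first-order processes, import wins with probability f = k_import/(k_import + k_cut). Let q be the share of reporter imported intact that is subsequently cleaved. An extract then has the cleaved fraction

C = (1 − f) + qf.

The usual blot analysis sets q to zero. However, Pex5-dependent import accommodates folded proteins and their partners, so TEV plausibly enters attached to the reporter, although this has not been seen directly. As q rises, C loses its sensitivity to f, until even tenfold differences can disappear.

Position does not depend on q. Let peroxisomes fill a fraction v of the cell, with mean RFP brightness P, and let the remainder have brightness S. The amounts inside and outside are proportional to Pv and S(1 − v). Writing B = P/S gives

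f = Bv/(Bv + 1 − v).

The procedure follows from this result.

1. Match reporter expression across strains, and test zero protease plus a roughly hundredfold series.
2. Check by confocal imaging that YFP, which retains the tag, always forms puncta, and that RFP does so at zero protease.
3. Use the same protease level for every tag so that k_cut is shared, choosing one where P and S are both measurable.
4. Segment peroxisomes by YFP and obtain B from background-corrected RFP means.
5. Compute f with v near 0.0085. Larger f indicates faster import, though optical blur and growth-related changes in v limit accuracy.

To test the ordering independently, target VioE with each tag, keeping VioA and VioB cytosolic. Across several expression levels, better tags should yield less prodeoxyviolacein relative to matched pex5Δ controls. Then confirm with the cargo of interest, whose residues adjoining the signal can alter import.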